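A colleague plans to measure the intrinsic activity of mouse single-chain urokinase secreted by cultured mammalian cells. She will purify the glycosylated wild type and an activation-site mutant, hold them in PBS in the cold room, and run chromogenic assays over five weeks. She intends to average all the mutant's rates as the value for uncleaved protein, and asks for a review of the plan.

The stocks will spend five weeks without an inhibitor. Human single-chain urokinase refolded from *E. coli* gains about tenfold in activity in a month at 4 °C at low micromolar concentration, and the measured activity of its plasmin-resistant K158E mutant increases a little too. Whether glycosylated mouse protein does likewise isn't established, but a mutation alone cannot justify that average, since very little active enzyme can outweigh a zymogen's signal.

I recommend the routine that is workable for the human protein. She should hold both stocks in 10 mM benzamidine, remove it by size exclusion right before each assay so that it cannot depress the rate, and measure at once.

She should also compare one batch fresh and after five weeks, at equal concentration and free of inhibitor. Each age needs several independent runs, corrected for the blank and normalised to a two-chain standard. An increase exceeding the scatter means that storage is inflating her numbers.

Because size exclusion leaves two-chain enzyme in the sample, she should present her final rates as upper bounds on intrinsic activity.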